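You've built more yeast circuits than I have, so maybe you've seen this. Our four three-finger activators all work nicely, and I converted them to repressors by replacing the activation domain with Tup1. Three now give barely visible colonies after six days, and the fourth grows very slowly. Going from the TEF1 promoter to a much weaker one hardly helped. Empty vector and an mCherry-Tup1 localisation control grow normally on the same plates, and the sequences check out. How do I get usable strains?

Most likely the fingers are bringing Tup1 to native genes and repressing some that the cells need. A 9 bp site occurs roughly 100 times in the yeast genome by chance, before counting near matches. An activator can get away with that, but silencing one essential gene can stall growth. Your healthy mCherry-Tup1 control argues against Tup1 excess, and the weak promoter result suggests that a little fusion is enough to do harm.

I'd rebuild on TetR, whose 19 bp operator is far more selective. Express TetR-NLS-Tup1 from a modest promoter such as HAC1, put four tet operators in the target promoter, and check that 50 µM tetracycline restores expression. Alongside that, test one finger-Tup1 fusion with its DNA-contacting residues mutated. Normal growth would confirm that toxicity depends on binding.

If you need several independent repressors, try these, checking growth for each:

- Remove Tup1 and repress by obstruction, using the fingers with just an NLS and placing operators beside the TATA box or between it and the transcription start. Repression may be weaker, but your activators suggest that binding itself is tolerated.
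- Use LexA with Tup1, since it also has a long operator.
- Keep your fingers but weaken their backbone contacts and use tandem operators, which favours the reporter over lone genomic sites.
- For short experiments, express the fusions from GAL1, selecting on glucose and inducing from raffinose. Even leaky expression may be too much, and expect growth to slow after induction.

Don't rescue the occasional big colony from the current plates, as it has probably inactivated the repressor. Retransform, and compare growth with empty vector before trusting any drop in fluorescence.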